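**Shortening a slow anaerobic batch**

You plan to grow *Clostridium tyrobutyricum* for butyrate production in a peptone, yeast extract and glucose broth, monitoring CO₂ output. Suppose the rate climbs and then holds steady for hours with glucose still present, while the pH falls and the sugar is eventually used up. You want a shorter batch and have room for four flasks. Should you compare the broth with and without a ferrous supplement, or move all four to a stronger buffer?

Split one actively growing preculture into two unchanged flasks and two with added iron(II). A reasonable test dose is 20 µM, or 8 mg/L ammonium iron(II) sulfate hexahydrate. Keep everything else identical, and follow CO₂ rate, OD, pH and glucose until all four finish.

This comes first because a falling pH does not show that acid is setting the rate, and a rich broth can still lack available iron. *Clostridium ljungdahlii* in yeast extract, tryptone and fructose medium has just such a plateau because of iron shortage, and supplementing it roughly halves its batch time in ventilated flasks. For your species and broth, that is a risk to check, and the required dose may differ. Changing the buffer in every flask would leave it untested.

If the supplemented pair finishes earlier or reaches a higher OD, confirm the response with iron(II) chloride and then work out the dose your culture needs. If nothing changes and the plateau persists, iron alone is not the limit, so move on to buffering, butyrate inhibition and other nutrients.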